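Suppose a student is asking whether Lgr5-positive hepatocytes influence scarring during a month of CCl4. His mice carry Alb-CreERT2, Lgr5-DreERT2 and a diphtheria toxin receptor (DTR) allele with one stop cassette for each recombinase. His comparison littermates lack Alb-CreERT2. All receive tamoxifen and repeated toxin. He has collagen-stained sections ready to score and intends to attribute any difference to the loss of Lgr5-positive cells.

**1. How does the collagen in these sections arise?**

CCl4 causes mainly pericentral scarring, which the intended ablation may alter. There is also a possible third source. The albumin driver removes one stop across the hepatocyte lineage, and slight read-through of the other could expose many cells to repeated toxin injury. His comparison mice lack that source, so ablation with no real effect could appear harmful.

**2. Which single control would serve him better?**

He needs Alb-CreERT2 DTR littermates without Lgr5-DreERT2, on the same tamoxifen, toxin and CCl4 schedules. They share the background injury, provided neither tamoxifen nor toxin is withheld. The choice follows the size of the population, whichever recombinase marks it. He must acknowledge that the Lgr5 knock-in and Dre activity are then unmatched.

**3. How can he tell whether his mice are affected?**

Periportal or midlobular fibrosis found only in albumin-driver DTR carriers would be a clue. Evidence is scant and cassettes differ, so he should also compare toxin with vehicle in tamoxifen-treated Alb-CreERT2 DTR mice without CCl4, measuring ALT, cell death and collagen.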